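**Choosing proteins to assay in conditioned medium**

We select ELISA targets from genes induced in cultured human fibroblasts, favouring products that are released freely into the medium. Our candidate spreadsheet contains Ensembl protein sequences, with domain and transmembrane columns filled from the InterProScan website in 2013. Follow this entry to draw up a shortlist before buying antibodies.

1. **Treat blank transmembrane cells as undetermined.** The website of that period could silently omit helices for exact UniProt matches, reportedly over licensing. Many human Ensembl proteins are such matches, so filtering on blanks could shortlist membrane receptors.
2. **Rebuild the column by running TMHMM directly, and run SignalP alongside it.** This matters most, because it establishes that each sequence was examined. The domain column can stay.
3. **If restricted to InterProScan, bypass stored results.** Disable lookup, or record one conservative substitution in a scratch copy, outside termini, hydrophobic segments and catalytic motifs. One difference prevents an exact match.
4. **Test that route with a known UniProt membrane protein, edited and unedited.** Evidence for the fault is sparse and versions vary. Helices confined to the edited copy confirm it.
5. **Check the ends against transcripts and homologs.** Truncation can also hide an anchor.
6. **Shortlist complete proteins with a signal peptide and no further helix.** The signal peptide can itself register as a helix, whereas a later helix suggests retention in the membrane.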